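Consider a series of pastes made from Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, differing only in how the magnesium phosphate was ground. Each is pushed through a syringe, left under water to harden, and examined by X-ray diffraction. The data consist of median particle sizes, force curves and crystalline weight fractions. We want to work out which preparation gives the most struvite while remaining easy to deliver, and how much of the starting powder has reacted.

Begin with the water supply. The paste contains none, so every crystal water must enter as glycerol leaves. Struvite needs six per magnesium, while dittmarite needs one. Fine grains add surface, but probably also narrow the pores and harden into an early skin. Grinding can therefore replace nearly all the struvite with dittmarite, even in small specimens.

It follows that the base powder should stay coarse. Aim for 13 µm by sieving below 355 µm and dry-milling for roughly an hour, then verify by laser diffraction in isopropanol.

Flow depends on the liquid left after the gaps between grains are filled. Small grains can occupy gaps between large ones, which probably explains why a mixture injects more easily than either powder alone. If necessary, combine three parts coarse with one part 3–4 µm powder, wet-milled separately in ethanol and dried. Hold salt at 20% of powder mass and loading at 2.95 g/mL, and compare plateau forces in the intended syringe. Fines aid cohesion but reduce struvite, so use the smallest workable share.

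Next, obtain Rietveld weight fractions, w, at three and seven days. Bound water adds mass and dilutes the leftover powder, so its weight fraction misrepresents conversion. Dividing by molar masses gives:

P = w(struvite)/245.4 + w(dittmarite)/155.3 + w(newberyite)/174.3

R = w(residual powder)/262.9

Each product contains one magnesium and the reactant contains three, so conversion is P/(P + 3R), ignoring amorphous material. Expect finer grinding to change the hydrate while barely moving this ratio. Longer soaking may add struvite without removing all dittmarite.

Finally, repeat the force and phase measurements after storage, since both can drift. Dry ingredients and moisture exclusion may help.

The transport explanation is inferred from one recipe, and milling also alters crystallinity, so check your own series. The argument establishes nothing about sizes above 13 µm, water-mixed cements or biological benefit.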